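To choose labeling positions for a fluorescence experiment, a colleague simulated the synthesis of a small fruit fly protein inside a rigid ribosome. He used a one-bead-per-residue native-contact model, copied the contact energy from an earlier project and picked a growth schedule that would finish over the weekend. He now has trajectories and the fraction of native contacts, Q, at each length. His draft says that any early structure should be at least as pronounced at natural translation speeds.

The draft's claim does not follow, because hurried synthesis can create contacts as well as prevent them. The chain has to diffuse toward the exit as it lengthens. When additions outpace that movement, it appears to become compressed, raising Q even in a protein that folds only once released. Labels chosen from these runs could target an artifact. I recommend the following, with the fourth step mattering most.

1. Fit the contact energy to this protein's experimental folding free energy. An overly strong value can trap partly folded chains in the tunnel.

2. Calculate an initial addition interval as (real time per residue × simulated refolding time) / experimental refolding time.

3. Release finished chains and measure how long they take to get out. Distrust intervals much shorter than this, while remembering that it is only an approximate guide.

4. Simulate the candidate interval and another ten times as long, with roughly 30 to 50 independent trajectories apiece. Compare average Q and its uncertainty length by length. If the curves differ, make the slower setting the candidate and repeat. Adopt the shortest interval that passes, and retest before any later acceleration, since a single factor of ten can spoil a converged result.

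5. If the quicker schedule has higher Q, slow down and examine the cause. Crowding predicts more residues inside the tunnel at a given length, loss of the extra contacts during a pause, and no excess once the ribosome is removed.

6. Rule out the reverse error wherever Q is low. Use stronger contacts to produce partial folds within the tunnel, then switch back to the fitted energy. Rapid melting means those folds are unstable, so waiting longer would not have supplied them.

Support for this effect comes from a single model protein, with crowding inferred. It gives no correction factor for the existing curves and does not show that real ribosomes crowd their chains.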